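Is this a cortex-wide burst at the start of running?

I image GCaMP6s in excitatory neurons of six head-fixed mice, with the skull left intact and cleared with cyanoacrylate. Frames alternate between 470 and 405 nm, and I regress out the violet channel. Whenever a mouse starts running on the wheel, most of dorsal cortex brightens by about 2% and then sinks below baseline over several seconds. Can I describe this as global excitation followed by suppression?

Not yet, because mice expressing plain GFP can show that same shape through cleared skull. Blood absorbs excitation and emitted light, so less blood means a brighter image, and this can happen quickly. Your regression may leave it in, since violet light is absorbed differently and reaches different depths.

What you need most is a GFP-only group with matching skull preparation, expression pattern, optics and running behavior. Put it through your exact pipeline, regression included, and calculate ΔF/F = (F − F0)/F0, where F0 is the resting baseline. Align to onset and compare each region at similar speeds. Whatever remains in GFP, early or late, estimates your artifact. Bootstrap the GCaMP-minus-GFP difference over mice and then onsets, and claim activity only where it is clearly above zero.

Replacing the skull with glass should remove most of the fast artifact, but expect the slow decline to stay.

The evidence comes from one laboratory, so keep your correction if it flattens your own GFP traces. Running does activate cortex, but for now, report a fluorescence change whose neural share is undetermined.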